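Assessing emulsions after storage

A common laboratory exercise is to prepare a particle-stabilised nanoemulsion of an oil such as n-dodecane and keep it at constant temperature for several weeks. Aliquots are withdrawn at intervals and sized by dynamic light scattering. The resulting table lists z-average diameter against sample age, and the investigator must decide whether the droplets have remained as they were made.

Base this decision on the complete size distribution, because a steady z-average can conceal substantial broadening. Analyse fresh and weekly aliquots by analytical centrifugation, which separates droplets before detecting them. Plot the volume-weighted cumulative curves together and compare their means and, above all, their standard deviations, allowing for replicate scatter. Note any coarse tail or second population. Where only light scattering is available, a marked rise in polydispersity signals broadening. Although hidden growth is documented for only a few related formulations, constant z-averages alone cannot establish stability.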